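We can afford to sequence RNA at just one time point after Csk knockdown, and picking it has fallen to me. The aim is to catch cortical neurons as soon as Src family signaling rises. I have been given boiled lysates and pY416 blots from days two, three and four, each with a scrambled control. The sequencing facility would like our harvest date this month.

Before trusting those blots, I should ask where the rise would happen. Csk is recruited to the plasma membrane, and activation there can be swamped by kinase in the rest of the neuron. I could end up choosing a day from noise.

The boiled samples cannot answer this, so I need a new time course. On each day I'll expose intact pairs to cold sulfo-NHS-biotin, stop the reaction with glycine, and solubilize with 1% Triton plus protease and phosphatase inhibitors. I must keep SDS out, or the kinases will fall off the surface proteins that bear the label. Most of each extract goes onto streptavidin, and a fixed share stays behind as input.

I'll compute bead pY416 divided by input pY416, then choose the earliest day when knockdown reproducibly exceeds its matched control. I'll also plot each signal, because widespread activation later could flatten the ratio.

I know of support for this readout only around day two. A pilot should tell me how later days behave and how many preparations I need.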